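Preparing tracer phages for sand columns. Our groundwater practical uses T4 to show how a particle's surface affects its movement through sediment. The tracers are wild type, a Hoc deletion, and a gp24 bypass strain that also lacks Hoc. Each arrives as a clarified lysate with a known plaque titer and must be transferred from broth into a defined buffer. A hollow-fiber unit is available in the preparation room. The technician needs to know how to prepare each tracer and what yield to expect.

Exchange the bypass strain lacking Hoc by size exclusion, and use hollow fiber for the others. Although Hoc barely affects heat or pH tolerance, T4 missing both Hoc and gp24 can be inactivated during pumped filtration, so wild-type yield is a poor forecast.

1. Run the double mutant through Sepharose 4B by gravity in cool, neutral final buffer, collecting the void peak. This avoids pumping.
2. Titer the pool, because the column dilutes it. It may already be strong enough for injection.
3. If you need filtration, first pilot an aliquot beside wild type at the intended pressure, flow and number of pump passes. Evidence is limited, and no safe pressure is known.
4. Calculate recovery as (output titer × output volume)/(input titer × input volume), because shrinking the volume conceals losses.
5. Assay the permeate, a rinse and an unpumped sample in final buffer. These reveal leakage, holdup and spontaneous decline. Any remaining loss specific to the mutant suggests mechanical damage.
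6. Commit the main lysate only after repeated pilots supply enough infectious tracer, and retiter before class.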